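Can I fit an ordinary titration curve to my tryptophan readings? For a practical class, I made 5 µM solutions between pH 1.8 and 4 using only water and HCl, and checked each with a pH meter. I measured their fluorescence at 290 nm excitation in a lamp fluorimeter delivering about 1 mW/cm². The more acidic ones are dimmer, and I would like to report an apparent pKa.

Yes, you can. Unbuffered acid causes trouble in microsecond triplet measurements at kilowatts per square centimetre, where repeated excitation apparently builds up a brighter protonation form. Your lamp is millions of times weaker. Each molecule is excited less than once a second and regains equilibrium long before the next photon, so nothing accumulates and you need no added buffer. Subtract your blank and fit F = (Fa + Fb·r)/(1 + r), where r = 10^(pH − pKa) and Fa and Fb are the low-pH and high-pH plateaus. Keep the label "apparent", since fluorescence also reflects excited-state processes.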